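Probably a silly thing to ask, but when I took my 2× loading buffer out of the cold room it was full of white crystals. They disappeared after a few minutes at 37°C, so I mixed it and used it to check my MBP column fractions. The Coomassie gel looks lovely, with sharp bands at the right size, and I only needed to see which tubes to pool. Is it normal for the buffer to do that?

Yes, that's completely normal. The crystals are SDS, which comes out of solution in the cold and redissolves unharmed on warming. Warming and mixing was exactly right, so trust your gel and pool your fractions.

You can keep the buffer at room temperature to stop it happening again. If it already contains DTT or mercaptoethanol, freeze small aliquots at −20°C instead, and make sure each is clear and mixed before you pipette from it.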